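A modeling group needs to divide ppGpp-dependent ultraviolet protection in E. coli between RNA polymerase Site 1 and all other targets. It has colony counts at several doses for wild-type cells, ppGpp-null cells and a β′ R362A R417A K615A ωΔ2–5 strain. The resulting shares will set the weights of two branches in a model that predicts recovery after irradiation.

Colony counts arise from baseline survival plus the protection each working route provides. As a simplification, suppose these contributions add on a logarithmic scale.

1. At one dose, let N be the log surviving fraction without ppGpp, A the protection through Site 1, and B that through other targets. Wild-type log survival is W = N + A + B.

2. A mutant retaining a fraction r of Site 1 function gives M = N + rA + B.

3. Subtraction gives the apparent share, (W − M)/(W − N) = (1 − r)A/(A + B). This equals the true share only when r is zero. Any retained function is credited to other targets, however many replicates are counted.

4. The group's allele cannot justify setting r to zero. It chiefly removes phosphate contacts and spares guanine recognition, so it plausibly still binds. Construct β′ K615A I619A D622A Q623A with intact ω, removing a backbone contact, base packing and recognition of the pairing edge.

5. Test binding independently of survival. Titrate purified wild-type and mutant elongation complexes against 0.1 µM radiolabeled ppGpp, spot onto nitrocellulose, and fit fraction bound = Bmax × C/(Kd + C). Here C is complex concentration and Bmax is the plateau. Wild-type Kd is about 17 µM, an approximation because complexes can precipitate above 12.5 µM. Pocket-mutant binding should be too faint to fit.

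6. Step 2 also assumes that the mutation does no independent harm, yet this polymerase elongates slightly faster and pauses less. Confirm that it adds no sensitivity in the ppGpp-null background at doses yielding countable colonies.

7. Recalculate the share at each dose using the pocket mutant's counts for M, and assign the remainder to other targets.

Expect Site 1 to receive most of the weight. A small remainder at low ultraviolet doses may reflect additional targets. The exact weights must come from the new counts and remain conditional on additivity.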